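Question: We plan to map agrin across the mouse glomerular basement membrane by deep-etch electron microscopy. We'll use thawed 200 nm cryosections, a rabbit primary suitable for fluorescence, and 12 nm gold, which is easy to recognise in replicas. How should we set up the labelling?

Best answer: Your probe is large, and its target lies within tightly packed material. Wherever a reagent struggles to enter, a plentiful target can seem scarce. In fixed liver, one DNA-cutting enzyme digests thick sections while another does poorly, possibly because it is bigger.

Gold conjugates probably meet a similar obstacle in basement membrane. Even where fluorescence is bright, a gold secondary can leave too few particles to show where agrin lies.

So plan for three layers. Block with 2% IgG-free BSA, never goat serum, and apply the primary overnight at 4°C. Add unconjugated goat anti-rabbit IgG as a bridge, trying two to three hours, then gold anti-goat at about 1:15 for two hours. Wash between layers, and titrate the bridge against no-primary and no-bridge controls.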